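Scaffolding clean contigs with a highly redundant guide assembly, such as a Supernova megabubbles export from pooled individuals, produces false duplicates. Most BUSCO genes, which are normally single-copy, can end up duplicated, and assembly length and gene counts are inflated. Trusting the result because the starting contigs were clean therefore misleads.

Megabubbles export creates duplicates by writing alternative haplotypes into one file. Scaffolding likely installs these as separate loci, although the combining step itself might make copies even with a clean guide.

For a haploid reference, export in pseudohap2 style and use just one pseudo-haplotype as the assembly itself. With reads from one individual, this sharply reduces duplication relative to megabubbles while preserving BUSCO completeness. Sequencing one individual is recommended, though that advice rests on no matched comparison with pooling.

A pseudo-haplotype can still retain extra allelic copies, called haplotigs, and in some species about a tenth of BUSCO genes remain duplicated. Before treating yours as nonredundant, look for duplicated BUSCOs, regions at half the usual read depth, and length exceeding a k-mer genome size estimate from one individual. If these indicate haplotigs, run Purge Haplotigs and recheck.

Whenever one assembly scaffolds another, compare BUSCO duplication and length across inputs and output, ignoring scaffolds under 250 bp. Keep the output if duplication stays low and length fits the k-mer estimate. Otherwise, map reads to an assembly containing each suspect gene only once, and compare those genes' depth with that of single-copy genes. Roughly double depth supports real duplicates, which you should keep. Equal depth indicates false copies, so switch to a checked pseudo-haplotype. This detects false copies without identifying their cause.

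The scaffolding effect is established for SSPACE-LongRead with a pooled megabubbles guide in one weevil species. Its size may differ elsewhere, and even a pseudo-haplotype guide should not be assumed safe. Further scaffolding can lower BUSCO duplication without removing the excess sequence, so a lower score alone does not show a repair.

Keeping both haplotypes is right when comparing alleles in an assembly labelled as diploid. Ordinary scaffolding of clean contigs is right when you have verified that the tool places each contig once and imports no sequence. Otherwise, use one checked pseudo-haplotype from one individual as your reference, and recheck it after any scaffolding.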